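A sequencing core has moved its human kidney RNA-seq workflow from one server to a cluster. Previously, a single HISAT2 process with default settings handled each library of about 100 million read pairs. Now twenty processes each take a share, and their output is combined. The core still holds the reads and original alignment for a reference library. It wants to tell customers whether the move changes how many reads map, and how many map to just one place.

Almost the same number will map, but more will look unique. Each process learns splice junctions only from its own share. Those junctions seem chiefly to add competing placements, so knowing fewer of them hides ambiguity. Expect unique reads to rise by a percent or two and secondary alignments to fall by around a tenth, without implying improved accuracy.

Evidence for these sizes is narrow, so rerun the reference library on the cluster and calculate 100 × (merged − unsplit) / unsplit for both counts. Comparing alignment rates alone would conceal the change.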